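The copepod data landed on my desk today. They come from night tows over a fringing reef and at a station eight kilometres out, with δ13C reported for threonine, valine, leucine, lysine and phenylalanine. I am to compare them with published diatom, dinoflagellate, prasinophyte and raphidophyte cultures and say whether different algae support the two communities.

I see no isoleucine. I could have managed without lysine, but this gap probably merges diatoms with prasinophytes, the likeliest contrast between reef and offshore feeding. I cannot borrow the published accuracy.

Only one library supports that warning, so I will check. I will subtract each culture's panel mean, fit discriminant models with and without isoleucine, recentring for each, and inspect that pair's leave-one-out errors. If they overlap, I will request isoleucine. Failing that, I will compare individual centred amino acids between stations and leave the algae unassigned.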